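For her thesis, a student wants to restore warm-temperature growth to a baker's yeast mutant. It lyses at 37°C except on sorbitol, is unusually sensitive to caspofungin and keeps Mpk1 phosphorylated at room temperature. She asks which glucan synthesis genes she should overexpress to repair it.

1. What does her strategy assume? It assumes a deficient wall, although glycerol-driven overpressure produces identical symptoms in cells whose walls are already reinforced.

2. What should precede the cloning? She should compare Zymolyase lysis rates and unstressed intracellular glycerol with wild type, then see whether deleting both GPD1 and GPD2, which blocks glycerol synthesis, relieves the symptoms.

3. How would the outcomes guide the repair? Quick digestion with normal glycerol and no relief justifies targeting the wall. Sluggish digestion with surplus glycerol and relief directs her toward glycerol production or export. Disagreement leaves the cause open.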